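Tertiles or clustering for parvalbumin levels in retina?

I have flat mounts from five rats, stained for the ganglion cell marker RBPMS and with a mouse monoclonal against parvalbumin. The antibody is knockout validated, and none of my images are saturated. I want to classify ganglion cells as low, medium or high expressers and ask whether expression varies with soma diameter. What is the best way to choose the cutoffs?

Check the order of the cells first, because no cutoff can repair a wrong ranking. Two specific parvalbumin antibodies can label the same ganglion cells while one makes large cells dim and the other makes them bright, possibly through epitope masking. Add an antibody from another host, ideally recognizing a different epitope. Measure both within your RBPMS masks, assign tertiles separately and cross-tabulate them. Trust the size trend only if both give the same direction, with little disagreement compared with the trend itself. If they conflict, don't average them. Seek independent evidence, such as mass spectrometry of sorted cells.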